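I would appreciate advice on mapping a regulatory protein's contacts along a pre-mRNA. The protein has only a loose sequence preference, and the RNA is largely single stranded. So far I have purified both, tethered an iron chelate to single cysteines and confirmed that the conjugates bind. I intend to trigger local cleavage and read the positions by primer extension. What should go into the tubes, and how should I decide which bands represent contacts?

Put a little nuclear extract in them. Purified components suit structured RNAs, but an exposed pre-mRNA offers a promiscuous protein many places to land and cut. Although extract absorbs some radicals, it can improve contrast, most likely because its own RNA-binding proteins fill the weak sites.

Begin with 9% splicing-competent extract, 1 mM ATP, 20 mM creatine phosphate and 0.1 µM heated, snap-cooled RNA in binding buffer. Use conjugate in roughly tenfold excess, testing 0.9 and 1.2 µM even if affinity is high. Allow 30–45 minutes at 30°C and cool on ice. Cleavage takes 10 minutes there with 5 mM fresh ascorbic acid and 0.025% peroxide, after which you quench and isolate the RNA.

Your reference is mock-conjugated cysteine-free protein in the same mixture. Once lanes are normalized to constant background bands, a sample-to-reference ratio of 2 or more is strong, while 1.2–2 is weak and needs repeating. Confirm contacts with binding mutants.

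These amounts rest on limited evidence. Titrate your conjugate with and without extract, and adopt the condition whose ratios are consistently highest.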